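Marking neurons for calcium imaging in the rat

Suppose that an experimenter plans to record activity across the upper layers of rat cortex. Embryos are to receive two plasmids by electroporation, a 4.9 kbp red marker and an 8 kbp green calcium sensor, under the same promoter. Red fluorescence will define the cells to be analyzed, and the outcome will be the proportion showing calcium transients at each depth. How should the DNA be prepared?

Match the plasmids in length before mixing them. In embryonic mouse cortex electroporated with CAG plasmids, the smaller construct labels the superficial neurons that express the larger one and also deeper neurons, even at equal molarity. Matching sizes largely prevents this separation. The effect is untested in rats, so treat size as a possible confound: a deep red cell without the sensor would be scored as silent. For this experiment, extend the marker to 8 kbp with noncoding DNA outside its expression cassette, and deliver the pair in equimolar amounts.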